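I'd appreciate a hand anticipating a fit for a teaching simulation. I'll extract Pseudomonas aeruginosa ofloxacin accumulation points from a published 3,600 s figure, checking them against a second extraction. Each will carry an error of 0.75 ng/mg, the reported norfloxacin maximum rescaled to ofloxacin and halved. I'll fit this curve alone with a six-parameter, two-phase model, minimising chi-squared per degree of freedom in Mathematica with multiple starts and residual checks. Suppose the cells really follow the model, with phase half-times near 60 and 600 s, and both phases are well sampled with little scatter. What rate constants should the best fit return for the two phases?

Let's write down what we minimise: the sum of squared residuals, divided by 0.75² and by the degrees of freedom. The borrowed, halved error is a judgement call, so could it move the answer? Because every point carries the same value, it only multiplies the whole surface by a constant. Halving it quadruples chi-squared and halves the local parameter uncertainties, but leaves the minimum exactly where it was.

We might also worry about the two phases trading off in a six-parameter fit. That becomes serious when their rates are similar or the record ends before the slow phase bends over. Here they differ tenfold, both are well sampled, and 3,600 s spans up to six slow half-times. With little scatter and multiple starts, we should separate them.

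So we use k = ln 2 divided by the half-time, and expect about 0.012 s⁻¹ for the fast phase and 0.0012 s⁻¹ for the slow one, or 0.69 and 0.069 min⁻¹. The assumed 0.75 ng/mg affects the error bars and reduced chi-squared, but not these best-fit rates.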